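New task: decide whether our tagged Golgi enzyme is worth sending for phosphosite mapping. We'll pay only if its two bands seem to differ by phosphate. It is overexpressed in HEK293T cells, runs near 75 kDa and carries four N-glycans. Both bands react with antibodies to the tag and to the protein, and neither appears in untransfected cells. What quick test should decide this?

A cross-reacting band would be the first worry, but the two antibodies and the untransfected cells dispose of that.

The harder issue is that I'm looking for a slight difference on a heavily decorated molecule. Other decorations might drown out that difference or bury its source, making "no change" an unreliable reason to stop. If I just added phosphatase, those four glycans might leave the doublet looking untouched, even with demonstrably active enzyme, and I'd cancel worthwhile mapping.

A separate PNGase F lane wouldn't rescue me, because a doublet can come through both single treatments and vanish only with the combination. That is thinly documented and unexplained, but cheap to cover.

I'll set up four matched tubes: mock, each enzyme, and both. The order will be denaturation, nonionic detergent, PNGase F, then phosphatase with cofactors, with protease inhibitors throughout. If adding phosphatase closes the gap left by PNGase F and preserves the total signal, the sample goes for mapping.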